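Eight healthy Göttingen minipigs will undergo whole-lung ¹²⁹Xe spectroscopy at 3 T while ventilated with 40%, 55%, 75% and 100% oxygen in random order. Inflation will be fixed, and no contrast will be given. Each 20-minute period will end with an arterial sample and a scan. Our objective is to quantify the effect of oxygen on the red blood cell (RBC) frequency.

We will regress RBC shift on arterial oxygen pressure (PaO₂), with animal-specific intercepts, comparing linear and logarithmic forms. Human saturation curves are unsuitable because the porcine shift runs oppositely, declining with oxygenation and seemingly continuing past full saturation. We anticipate about 2 ppm of decline, following 208.8 − 0.01 × (PaO₂ − 180) ppm across 180–390 mmHg. Because support for that estimate is limited, we will derive our own coefficients. A narrowing RBC-membrane separation with a stable membrane peak will count as a response, whereas equal movement will suggest reference drift.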